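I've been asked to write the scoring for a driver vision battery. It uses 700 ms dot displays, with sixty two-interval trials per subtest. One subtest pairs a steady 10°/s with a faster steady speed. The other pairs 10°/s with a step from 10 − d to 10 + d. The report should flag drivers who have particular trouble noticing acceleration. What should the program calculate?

I have two candidate sizes for one stimulus: how much it changes, and how far it departs from its partner. If people can answer from the smaller while I record the larger, I build a handicap into their scores.

A driver who just separates 11 from 10°/s can pass a 9-to-11 trial on final speeds alone. Calling that a 22% acceleration, beside an ordinary threshold of 10%, would flag a perfectly consistent driver. Even efficiently comparing the changes within both intervals would leave the whole step about 1.4 times the ordinary threshold.

So the program will use the gap between intervals. It will calculate (end speed − 10)/10 for the acceleration subtest and (test speed − 10)/10 for the steady one, both at 75% correct. I'll have it flag a driver only when the confidence interval for the first divided by the second lies wholly above 1.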